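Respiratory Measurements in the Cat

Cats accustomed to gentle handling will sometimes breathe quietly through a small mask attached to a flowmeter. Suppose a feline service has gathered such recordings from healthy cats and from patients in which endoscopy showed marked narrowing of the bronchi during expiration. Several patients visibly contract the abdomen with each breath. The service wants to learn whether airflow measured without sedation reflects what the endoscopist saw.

Begin by displaying flow and volume against time. In dogs, severe bronchial collapse can cause a brief rush of air followed by a lengthy, faint outflow. Because that outflow contributes little volume, the customary search for a scooped flow-volume loop can overlook it. The same geometry would conceal it in a cat.

Zero the sensor carefully, as feline flows are small. Take five to ten even breaths without purring, and measure expiratory duration, Te, up to the next sustained inhalation. Locate the moment, t25, when flow has passed its maximum and sinks below 25% of it, counting from the start of expiration. The low-flow fraction is (Te − t25) / Te. With V(t) as the volume awaiting exhalation, also calculate 100 × ∫V(t)dt / (tidal volume × Te). Fast emptying with a slow finish raises the first index and pulls the second well below 50%.

Exclude mask leaks and ordinary pauses, then compare each cat's medians with blinded endoscopic grades. Whether these indices work in cats must be established this way, and canine cutoffs should not be borrowed. Retain the loop as a secondary display.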